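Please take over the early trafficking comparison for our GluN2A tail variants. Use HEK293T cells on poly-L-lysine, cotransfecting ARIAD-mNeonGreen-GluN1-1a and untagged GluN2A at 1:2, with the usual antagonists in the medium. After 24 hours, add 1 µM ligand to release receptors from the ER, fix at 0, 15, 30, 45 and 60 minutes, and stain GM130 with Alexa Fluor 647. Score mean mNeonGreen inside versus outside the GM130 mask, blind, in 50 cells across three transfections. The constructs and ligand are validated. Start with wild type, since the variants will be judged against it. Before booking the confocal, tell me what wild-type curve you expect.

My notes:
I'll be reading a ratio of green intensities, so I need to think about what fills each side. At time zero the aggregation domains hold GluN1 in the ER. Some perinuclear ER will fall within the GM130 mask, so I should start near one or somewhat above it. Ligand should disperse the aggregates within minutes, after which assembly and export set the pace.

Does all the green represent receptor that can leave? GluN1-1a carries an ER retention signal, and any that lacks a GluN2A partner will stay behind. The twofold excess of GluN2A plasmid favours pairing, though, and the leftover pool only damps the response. For there to be any response, however, the paired receptors must linger under the GM130 mask, and nothing I've been handed shows that they do. If they don't, wild type will look just like a variant that never leaves the ER.

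First principles can't decide this, and what is known comes from a small amount of experimental data. In those data, GluN1/GluN2A tends to show no measurable build-up with GM130 during the first hour, yet is readily detected at the surface by the end of it. This depends on the subunits, since GluN1/GluN3A does accumulate. Nobody has established whether bypass or fast passage is responsible, and not every lab sees the same thing, so I'll treat it as a risk to test.

I expect a roughly flat wild-type curve from 0 to 60 minutes, and I won't read that as failed export. I'll book only a short wild-type pilot, adding anti-mNeonGreen staining of unpermeabilized cells at 60 minutes beside a no-ligand control. Unless that pilot shows a clear Golgi rise, ligand-dependent surface signal at 60 minutes will be my measure for the tail variants.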